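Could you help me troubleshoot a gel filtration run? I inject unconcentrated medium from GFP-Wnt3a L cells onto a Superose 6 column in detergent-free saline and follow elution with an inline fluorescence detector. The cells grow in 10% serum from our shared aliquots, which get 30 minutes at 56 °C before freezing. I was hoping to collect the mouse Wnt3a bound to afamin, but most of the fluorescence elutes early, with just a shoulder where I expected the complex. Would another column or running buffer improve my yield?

I would change the serum first. Your 56 °C step impairs its capacity to form the afamin complex, so the Wnt is probably mostly in large assemblies before it reaches the column. Your shoulder would correspond to a weakened 7 S peak in an ultracentrifuge.

1. Split an unheated bottle and heat part as usual. Condition medium with the unheated portion, the heated portion, and the heated portion plus purified afamin. Prepare blanks from nonexpressing cells.
2. Keep your current running conditions, because detergent or concentration can alter assembly.
3. Subtract the blanks, blot fractions for Wnt3a and afamin, and express the early and complex regions as fractions of total area. Check recovery, since columns can retain Wnt.
4. If the shoulder grows with unheated or supplemented serum, adopt that recipe. Confirm its identity by checking that afamin immunodepletion reduces it.

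Expect the early material to persist. About half the signal is normally in large forms even with functional afamin, although your column may give different proportions. Test those fractions in a reporter assay before discarding them, because the assemblies appear to remain active and can be dissociated by the Frizzled8 cysteine-rich domain.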